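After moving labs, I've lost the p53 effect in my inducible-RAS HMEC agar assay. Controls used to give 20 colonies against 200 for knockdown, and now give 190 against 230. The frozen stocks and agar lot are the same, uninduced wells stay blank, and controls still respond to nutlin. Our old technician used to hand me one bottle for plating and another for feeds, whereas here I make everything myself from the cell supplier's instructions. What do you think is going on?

My best bet is that your old plating bottle lacked EGF, insulin and hydrocortisone, and the feeds restored them. With all three present from the start, as in the supplier's recipe, RAS-expressing HMECs can form colonies despite intact p53, probably because they escape the early stress that engages it. That fits controls rising almost to the knockdown level while still needing induction and responding to nutlin.

The plating bottle could just have been 2x medium for mixing with agar, though, so ask the technician for both recipes, including supplements, serum and inducer, and the day of the first feed. That message may settle it.

Meanwhile, plate control and knockdown cells in triplicate at the usual density, and compare these schedules:

- Use complete medium throughout as the reference.
- Wash the cells in supplement-free medium, and omit EGF, insulin and hydrocortisone from both agar layers and the overlay, keeping the inducer in. Feed with complete medium and inducer from day 3.

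Keep the inducer, feed volume and feeding days constant, and include uninduced wells. You're looking for controls to drop towards 20 while the knockdown stays near 200. Record diameters too, as size may separate before number does. Three days is a starting point for cells with TERT, small T and tamoxifen-activated RAS, so yours may need different timing. If both stay high, withhold for longer, check for pituitary extract or serum, or try quarter-strength supplements in the feeds. If neither grows, check viability and shorten withdrawal.

My second suspect is stronger or longer RAS induction. The old feeds may have contained less inducer, or your fresh stock may be more potent. Add a small titration alongside, including inducer at plating only, and blot for RAS and phospho-ERK. If that restores the gap in complete medium, adjust the induction. Also check your dilution arithmetic, because making 2x medium where the technician used 1x would double what the cells get at plating.

If neither helps, ask your old lab for both bottles and test them against yours, swapping plating and feed media separately. Once the difference returns, write down both recipes as final concentrations in the well. Report any withdrawal period too, since colonies may then reflect stress tolerance as well as anchorage independence.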